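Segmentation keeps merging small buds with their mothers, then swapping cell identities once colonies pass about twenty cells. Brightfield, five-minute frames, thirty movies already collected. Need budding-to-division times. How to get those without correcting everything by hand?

I'd resegment the existing movies with a yeast-specific model and measure only the early cycles in each colony. You need two events per cycle and the right mother between them, so identity swaps outside that window don't matter.

Try YeaZ with its brightfield weights inside Cell-ACDC, which handles tracking, mother-bud assignment and correction. First hand-score about 30 cycles from two or three movies as a benchmark, then work in this order:

- Fix the buds. Lower the minimum object size and the seed distance used to split cells. If they still merge, fine-tune a Cellpose model on a few dozen corrected crops rich in small buds.
- Fix the tracking. Register the frames to remove drift, then retrack, since better masks often cure swaps too.
- Select cycles by when they start. Take those that bud while the colony has about eight cells or fewer, and follow each to completion. Cutting everything off at twenty cells would preferentially discard slow cycles.
- Extract the events. Estimate budding by extrapolating early bud growth back to zero size, which recovers buds detected a frame or two late. Division is harder in brightfield, so look for a darkening septum or a sudden pivot of the daughter, and apply one definition throughout.
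- Review only suspicious cycles. Flag jumps in area or position, disappearing buds and extreme durations, and inspect a random handful of the rest.

If the times agree with your benchmark within one or two frames, with similar errors across conditions, run all thirty movies unchanged.

If division calls remain unreliable after a couple of days, have the software crop a short clip around each bud and click the two frames yourself, blind to condition. A few hundred cycles is roughly a day's work and needs no mask correction. For future movies, a Myo1 fluorescent tag marks both events by appearing at the neck around budding and vanishing at cytokinesis.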